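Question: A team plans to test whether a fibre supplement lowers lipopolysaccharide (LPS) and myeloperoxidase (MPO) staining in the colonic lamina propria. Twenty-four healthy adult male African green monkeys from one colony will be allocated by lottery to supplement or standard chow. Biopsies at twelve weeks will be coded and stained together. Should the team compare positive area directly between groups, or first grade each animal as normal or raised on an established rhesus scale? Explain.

Model answer: Observer bias is the first worry, but the samples are coded. More interesting is that groups will be compared on a signal with a large natural background. If one group brings more background, it appears more affected, as when chance twitches, weighing more heavily in a poor learner's record, make a mouse's trained blinks seem mistimed. Healthy green monkeys likewise look damaged beside healthy rhesus, having more colonic LPS and MPO despite intact epithelium and nearly clean distant nodes.

This distortion needs groups that differ systematically in background. Two groups drawn by lot from one colony don't, and ordinary statistics allow for chance differences.

The team should therefore compare directly, averaging 9–12 fields at 200× per animal and reporting the group difference with its confidence interval. The rhesus scale would only import a species mismatch, and might grade both healthy groups as raised.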